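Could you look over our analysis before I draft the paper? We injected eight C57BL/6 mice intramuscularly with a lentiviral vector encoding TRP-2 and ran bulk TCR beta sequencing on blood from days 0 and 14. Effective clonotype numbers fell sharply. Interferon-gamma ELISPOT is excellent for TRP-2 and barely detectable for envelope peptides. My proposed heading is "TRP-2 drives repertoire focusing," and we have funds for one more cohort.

Spend those funds on a cohort that includes empty vector. The preparation alone can shrink diversity roughly tenfold, rivaling a vaccine, although the evidence for that size is thin. Your envelope wells cannot exclude this, because they test one cytokine and only part of what you injected.

1. Run vaccine and empty vector side by side, with identical production, dose, route and timing. Add buffer-only mice to reveal handling effects.
2. Sequence everyone on days 0 and 14, and subsample to a common depth.
3. Obtain D = exp(−Σ p ln p), where p is clonotype frequency. Compare the mice's log10(D_day14/D_day0) values between arms. Your heading needs a larger fall with TRP-2.
4. Compare the summed frequency of clones above 1% and V/J usage too, since these may differ when diversity does not. Confirm candidates in multimer-sorted cells.

Until then, say that diversity decreased following immunization and that the contributions of TRP-2 and the vector preparation remain unresolved. Present ELISPOT separately as showing that a TRP-2 response exists.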